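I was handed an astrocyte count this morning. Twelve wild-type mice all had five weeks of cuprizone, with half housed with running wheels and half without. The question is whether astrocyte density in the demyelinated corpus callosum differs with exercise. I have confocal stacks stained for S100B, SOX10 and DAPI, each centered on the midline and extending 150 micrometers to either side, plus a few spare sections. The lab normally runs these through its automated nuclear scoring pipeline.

My first question is whether S100B sees the cells I am supposed to count. It becomes a poor choice in the lateral corpus callosum, where something like a third of GFAP-positive cells can lack it. Out there, a change in which astrocytes express it could pass for a change in number, and I would favor GFAP.

These stacks all sit at the midline, though, and both groups are demyelinating wild-type mice. In that setting S100B labels nearly every GFAP-positive cell. The lateral problem does not apply, so I will use the existing images and the usual pipeline.

1. I will have a colleague code the files so that I cannot tell runners from sedentary animals.
2. I will outline the callosum in each stack, keeping the same width around the midline and matching the rostrocaudal level between mice.
3. I will segment the DAPI nuclei in three dimensions, with one consistent rule for nuclei touching the edges.
4. I will score S100B within each nucleus, applying the same thresholding rule throughout. The protein fills the nucleus and soma, so a nuclear mask suits it.
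5. I will remove SOX10-positive cells, because some oligodendroglia also carry S100B.
6. I will compare the output with blinded manual counts on fields that my colleague draws from both groups. That tests the scoring, and if the software fails I can count by hand.
7. I will divide each animal's count by its sampled volume, then unblind and compare the groups with the mouse as the experimental unit.

The figure will be labeled as S100B-positive, SOX10-negative astrocyte density at the callosal midline, and my conclusion will stay within that region. Nothing here calls for switching markers or restaining, so the spare sections can remain in storage. I can start the segmentation this afternoon.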